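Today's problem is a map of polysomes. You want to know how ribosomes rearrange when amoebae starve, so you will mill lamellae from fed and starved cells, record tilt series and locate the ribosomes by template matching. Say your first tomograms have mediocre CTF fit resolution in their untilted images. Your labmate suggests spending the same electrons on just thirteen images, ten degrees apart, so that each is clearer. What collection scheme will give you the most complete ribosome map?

Use three-degree steps at about 3.2 electrons per square ångström, and answer those mediocre fits by measuring thickness. In untilted images of amoeba lamellae, the fit extends further where the specimen is thinner. Turn the dose up from about one to nine electrons per square ångström and you get a cleaner picture and a higher confidence score, with roughly the same fit resolution.

Now look at what your labmate pays for that score. At fixed total dose, ten-degree steps give larger alignment residuals and poorer ribosome template matching than steps of one to three degrees. Your polysome map gets worse.

Go back to those first series instead. Fit the motion-corrected image at effective zero tilt, writing down score and resolution separately. Align by patch tracking, reconstruct, measure local thickness and plot resolution against it at similar dose and defocus. Expect a noisy trend favouring thin areas. Then choose similarly thin areas in both fed and starved cells, and collect dose-symmetrically, every three degrees, to sixty degrees either side of the pretilt.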